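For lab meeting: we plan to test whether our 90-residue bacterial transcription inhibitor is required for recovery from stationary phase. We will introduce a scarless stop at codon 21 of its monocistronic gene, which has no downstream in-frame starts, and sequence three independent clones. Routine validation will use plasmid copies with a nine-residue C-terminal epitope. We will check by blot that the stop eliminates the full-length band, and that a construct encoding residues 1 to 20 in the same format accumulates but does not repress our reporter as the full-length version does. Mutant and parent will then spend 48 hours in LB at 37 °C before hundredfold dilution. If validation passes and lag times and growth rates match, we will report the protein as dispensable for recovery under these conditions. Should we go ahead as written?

A claim of dispensability requires that the mutant truly lack the protein's activity, so the issue is how activity could survive while every check passes.

Reinitiation is unlikely without downstream in-frame starts, and polarity is not a concern in a monocistronic gene. Three independent clones make a chance suppressor an unlikely explanation for matching recovery. Substantial stop readthrough would retain the C-terminal epitope and appear on the blot, although a trace could escape detection.

That leaves residues 1 to 20, which the mutant still translates. A peptide this short can inhibit a target if it carries the main binding segment. The reporter control appears to exclude this, but it tests a different molecule. The chromosome produces 20 residues ending in a free carboxyl group, whereas the plasmid produces 20 + 9 = 29 residues, nearly a third of them epitope. The tag changes the terminus and could alter charge, folding or access to the target.

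Repression by the tagged full-length protein does not settle the matter, because there the tag lies 90 − 20 = 70 residues farther along the chain. Nor does accumulation, which shows only that the tagged peptide is present. The tagged fragment could therefore be inactive while the native fragment supports normal recovery. This is an inferred risk, but it would produce exactly the result planned for publication.

Testing an untagged fragment would help, yet a negative result would be ambiguous without a way to confirm its accumulation. Removing the coding sequence avoids the question altogether, also eliminates trace readthrough, and uses the editing method already planned.

The experiment should go ahead with one change: make a scarless deletion of the whole coding sequence the decisive mutant, with three sequenced clones compared against the parent in the same recovery assay. The fragment is more likely inactive than active, so the deletion will probably behave as the stop would, but the tagged controls cannot establish that. Report the protein as dispensable under these conditions if the deletion matches the parent in lag and growth rate.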